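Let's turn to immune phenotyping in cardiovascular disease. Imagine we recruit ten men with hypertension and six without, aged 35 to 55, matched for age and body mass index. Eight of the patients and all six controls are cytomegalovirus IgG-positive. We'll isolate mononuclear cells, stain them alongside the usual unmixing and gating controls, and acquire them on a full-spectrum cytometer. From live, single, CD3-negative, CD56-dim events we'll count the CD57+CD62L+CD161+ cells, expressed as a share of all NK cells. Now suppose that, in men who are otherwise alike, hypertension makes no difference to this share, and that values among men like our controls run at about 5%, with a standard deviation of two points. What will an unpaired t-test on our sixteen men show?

We will most likely find no significant difference, with both groups averaging near 5%. With a standard deviation of two points and groups of ten and six, the standard error of the difference is about one point. We would therefore need a gap of roughly 2.2 points to reach p < 0.05, which chance supplies about one time in twenty.

We might wonder about the two cytomegalovirus-negative patients, since the virus expands CD57+ NK cells and tends to lower CD62L and CD161 expression. But they make up only a fifth of their group, so only a fifth of any viral effect reaches its mean. Even if they differed from the other men by a generous three points, the patient mean would move by 0.6, well within sampling noise. To produce a 2.2-point gap by themselves, they would need values around 16%, and such outliers would also inflate the variance, working against significance.

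We should thus expect a gap of about a point or less, with a confidence interval spanning zero.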